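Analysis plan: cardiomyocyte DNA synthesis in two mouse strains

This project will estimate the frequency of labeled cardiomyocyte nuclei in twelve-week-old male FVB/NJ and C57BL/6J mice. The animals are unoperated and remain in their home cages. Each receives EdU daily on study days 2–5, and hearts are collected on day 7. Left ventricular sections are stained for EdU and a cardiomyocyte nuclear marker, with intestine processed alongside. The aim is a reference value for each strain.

The schedule will stand. First-week dosing underestimates the response after permanent coronary ligation, when cardiomyocyte DNA synthesis in adult male FVB/NJ mice appears to crest near days 12–15. These animals have no injury, so there is no delayed wave to miss.

After confirming delivery in intestine, we will compute 100 × EdU-positive cardiomyocyte nuclei / total cardiomyocyte nuclei per mouse. Values should be near zero, so we will scan whole sections and give raw counts and confidence intervals, with mice as replicates. A strain with no positives will receive an upper bound.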